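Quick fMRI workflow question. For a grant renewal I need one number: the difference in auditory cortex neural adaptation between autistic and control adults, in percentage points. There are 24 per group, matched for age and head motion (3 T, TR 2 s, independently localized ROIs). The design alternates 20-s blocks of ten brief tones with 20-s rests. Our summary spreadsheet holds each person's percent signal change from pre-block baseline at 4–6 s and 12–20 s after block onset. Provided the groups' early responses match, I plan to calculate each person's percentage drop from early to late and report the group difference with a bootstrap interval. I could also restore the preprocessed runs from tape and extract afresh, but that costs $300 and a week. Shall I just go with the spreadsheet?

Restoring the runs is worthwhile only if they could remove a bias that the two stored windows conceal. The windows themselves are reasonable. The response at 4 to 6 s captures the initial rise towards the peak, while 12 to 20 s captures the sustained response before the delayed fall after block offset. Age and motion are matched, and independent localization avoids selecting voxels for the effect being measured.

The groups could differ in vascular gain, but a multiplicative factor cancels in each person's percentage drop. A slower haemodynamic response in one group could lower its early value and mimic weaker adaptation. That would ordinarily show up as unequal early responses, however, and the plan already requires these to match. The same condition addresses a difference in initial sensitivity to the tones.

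Matching the start of a response does not, however, match its tail. With a tone every two seconds, responses overlap, and the level they approach depends on the net area of each one, meaning its positive lobe minus its undershoot. The early value depends almost entirely on the positive lobe. Two groups can therefore agree at 4 to 6 s, adapt identically, and still differ at 12 to 20 s because one has a weaker undershoot. Dividing by the early value cancels gain but leaves this difference in shape intact.

Whether that happens in these participants is unknown, and two stored values cannot separate initial response, adaptation and undershoot. A third measurement is needed, and the tape holds it in the rest periods, roughly 6 to 10 s after each block ends.

Restore the runs, since $300 and a week is modest for a number whose meaning depends on this. Average each person's signal at 26 to 30 s after onset, and report the group difference in percentage drop adjusted for that value, with its bootstrap interval. Confirm it in subgroups with comparable undershoots before calling it adaptation. The undershoot may itself be partly neural, so a gap that vanishes would leave altered adaptation unproven without excluding it.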